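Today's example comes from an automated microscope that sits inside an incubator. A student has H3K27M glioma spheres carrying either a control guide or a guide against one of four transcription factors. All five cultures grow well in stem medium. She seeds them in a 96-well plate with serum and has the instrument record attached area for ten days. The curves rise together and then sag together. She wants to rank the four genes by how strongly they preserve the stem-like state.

A ranking from those curves could put her most important gene last. They record attachment and early death, which controls and knockouts share. The sharp difference may appear weeks later, when controls regrow floating spheres and a knockout cannot. Frequent imaging does not make up for stopping early, and measuring attached area overlooks the spheres.

So let us redesign it. Resistant cells may number fewer than one in a hundred, so she moves to uncoated T25 flasks, each with a million dissociated cells that have never seen serum. The medium is DMEM/F-12 with 10% FBS, free of B27 and growth factors. Companion flasks in stem medium reveal any knockout that is simply sick.

Then she waits out the crash, imaging weekly and never passaging. Nobody has established the best feeding schedule, but she can exchange half the medium twice weekly and put the floating cells back.

At four to five weeks, with the day chosen from a control pilot, she focuses on the floating spheres and counts ten random fields per flask. Mean count times flask area over field area gives the total. She does three independent experiments. That is the number to compare.

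She also saves RNA at the start, day 3 and week 10. For the final sample, she separates spheres from attached cells before measuring target protein, OLIG1 and FN1. Why? Attached controls can shut the target down and mimic knockouts. At eight to ten weeks, she replates both fractions in stem medium and serum, then watches survival and sphere formation for a month.

Finally, she tests specificity with a guide-resistant gene, which may rescue only partly, and repeats the challenge on 10 to 20 cultures founded from one to three cells. Near-universal control regrowth points to plasticity.

The evidence covers very few lines, so her pilot matters. Without control spheres after a few months, she cannot rank anything this way.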